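Material that a reagent cannot penetrate gives less than its true response, so protocols may transfer badly between organisms. Brief treatment with trifluoroacetic acid prepares several bacteria well for protein mass spectrometry. In Staphylococcus aureus it yields far fewer identified peptides than bead-beating does, possibly because the wall partly withstands it.

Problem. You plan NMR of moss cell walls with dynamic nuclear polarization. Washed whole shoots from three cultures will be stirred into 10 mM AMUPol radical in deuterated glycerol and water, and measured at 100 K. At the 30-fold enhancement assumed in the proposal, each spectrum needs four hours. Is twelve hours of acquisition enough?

Answer. The estimate presumes that an added chemical will get into intact walls, and wherever entry is restricted, a borrowed yield will be too optimistic. The radical here faces moss walls as the acid faces bacterial ones. Averaging time varies with the inverse square of sensitivity, so losing the whole enhancement would turn four hours into 3,600.

Fungal mycelium can lose all of it: stirring for any length of time can achieve nothing, and the figure near 30 requires grinding in the radical solution, probably to work radical into the wall. Whether moss behaves like that one fungus needs checking. Grind 5 mg in 50 µL for 10–15 minutes, compare its wall sugar enhancement with a stirred sample's, and calculate the booking from the better measured value.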